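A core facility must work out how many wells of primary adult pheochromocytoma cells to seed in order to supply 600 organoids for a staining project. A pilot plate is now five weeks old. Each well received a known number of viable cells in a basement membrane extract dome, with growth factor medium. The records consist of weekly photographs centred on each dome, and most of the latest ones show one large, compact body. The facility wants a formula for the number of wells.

The formula follows from where the plated cells go. Some migrate out and can produce organoids beyond the dome from about two weeks. Others form an internal network that contracts into a dense cluster by about four weeks.

A well therefore holds O outside organoids, I organoid-like structures inside, and C dense clusters. Dome photographs show I + C, whereas the potential supply is O + I. The compact body is probably C, and no multiplier can recover O from it.

Tile the pilot wells from wall to wall at 4×, through the dome's depth. Tally the three classes separately with one size cutoff, excluding aggregates present at plating. Check spent medium at each feed. At harvest, retain the medium and rinse the floor before dissolving the dome, set clusters aside, and rescan for leftovers.

If r is the fraction of counted organoids recovered, then, at the same seeding density and culture age:

Wells needed = 600 / [r × mean(O + I)].

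Round up and allow spares. This growth pattern is only sparsely documented, so measure these terms for each donor.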